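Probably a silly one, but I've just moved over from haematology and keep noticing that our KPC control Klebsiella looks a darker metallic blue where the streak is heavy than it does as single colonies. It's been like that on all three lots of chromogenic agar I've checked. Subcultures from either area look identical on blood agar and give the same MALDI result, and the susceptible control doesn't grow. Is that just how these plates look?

Yes, that's just how they look. The blue comes from a bacterial enzyme cleaving a chromogen to an insoluble dye, which builds up where it's made. Heavy growth packs more enzyme into a small area, so it looks darker and more metallic than single colonies do.

With the same appearance on three lots, matching subcultures and a properly inhibited susceptible control, there's nothing to chase. When you read patient plates, judge colour on well isolated colonies at the manufacturer's stated incubation time, since the shade deepens with time and confluent blue growth can hide a pink E. coli.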